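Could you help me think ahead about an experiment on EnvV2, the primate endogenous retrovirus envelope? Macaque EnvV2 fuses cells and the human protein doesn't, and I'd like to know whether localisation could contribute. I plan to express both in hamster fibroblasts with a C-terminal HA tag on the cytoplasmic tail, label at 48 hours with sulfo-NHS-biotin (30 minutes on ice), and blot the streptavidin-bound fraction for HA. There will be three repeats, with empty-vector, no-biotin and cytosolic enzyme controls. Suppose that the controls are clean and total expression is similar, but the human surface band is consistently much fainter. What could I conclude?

Sulfo-NHS-biotin stays outside intact cells, and labelling on ice largely stops endocytosis, so the bound fraction reports what was on the surface at that moment. Your cytosolic control excludes appreciable leakage, including from fragile syncytia, and similar totals exclude poor expression.

Could the human protein simply label less well? That would require it to have far fewer accessible amines. These are closely related orthologues with multiple extracellular lysines, and one biotin can suffice for capture, so a few substitutions are unlikely to produce a much fainter band. The tag is the same on both and sits away from the labelling. Since HA detects both the precursor and the cleaved transmembrane subunit, quantify both and express surface signal relative to input.

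You could conclude that human EnvV2 is less abundant at the surface of these cells than macaque EnvV2, whether through poorer delivery or faster removal. That makes localisation a plausible contributor to its failure to fuse cells, although establishing cause would mean restoring surface levels and seeing whether fusion returns.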